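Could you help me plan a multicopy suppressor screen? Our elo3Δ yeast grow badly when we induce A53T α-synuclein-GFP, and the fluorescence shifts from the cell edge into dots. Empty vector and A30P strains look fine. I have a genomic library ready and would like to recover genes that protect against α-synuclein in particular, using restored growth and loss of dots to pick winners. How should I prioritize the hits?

Sphingolipid defects can drive even harmless membrane-anchored GFP into dots and impair growth, while sparing soluble controls. Your screen could therefore recover general trafficking helpers.

Before screening, append Ste18's last nine residues to GFP's C terminus. Match A53T's vector, promoter and abundance, and verify harmless plasma membrane localization in wild type. Compare both constructs' mutant/wild-type growth ratios, scoring dots separately. Screen where A53T suffers more, and drop dots as a criterion if they are shared. Then retest every hit against anchored GFP, prioritizing those that preferentially rescue A53T.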